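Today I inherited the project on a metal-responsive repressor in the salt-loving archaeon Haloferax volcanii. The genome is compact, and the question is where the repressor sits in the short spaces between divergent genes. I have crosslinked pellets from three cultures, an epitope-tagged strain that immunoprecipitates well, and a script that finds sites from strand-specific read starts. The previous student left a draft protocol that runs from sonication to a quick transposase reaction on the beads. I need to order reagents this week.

What does the script need from the library? It needs reads that begin at the shear points flanking the repressor, forward on the left and reverse on the right. The draft would lose that arrangement. Tagmenting on beads yields starts from either strand on either side, perhaps because Tn5 keeps pieces without a crosslink attached during washing. Long molecules also offer it more targets, which may explain why inserts skew longer and signal spreads over hundreds of bases. Its sequence preference would bias the ends too. Neither extra enzyme nor correcting for the 9 bp duplication would rescue the script.

So I am ordering ligation reagents, and that choice matters more than any later tuning.

First I will sonicate all three samples to the same short size, because shearing limits how well I can place anything. After immunoprecipitation I will elute, undo the crosslinks and clean up the DNA. End repair and A-tailing come next, then adapter attachment with T4 DNA ligase and indexing PCR. I must clear adapter dimers while saving the short inserts, which may take a gel. Paired-end sequencing will give me the true insert sizes.

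What is known rests on a handful of yeast factors, so one pilot library goes first. I will pick strong motifs with no close neighbors and plot starts by strand across 200 bp and 2 kb, since a tight window hides shoulders. With background removed, I will count the fraction of all starts that are forward-left or reverse-right. I want a value near 1, as 0.5 would mean no separation.

Those plots also give the lobe spacing d, which should be up to about one insert length. I will slide each strand toward the center by d/2, smooth and read off the summit. Summit-to-motif distances and agreement among the cultures will set my tolerance. Any operators closer together than that get reported as unresolved.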